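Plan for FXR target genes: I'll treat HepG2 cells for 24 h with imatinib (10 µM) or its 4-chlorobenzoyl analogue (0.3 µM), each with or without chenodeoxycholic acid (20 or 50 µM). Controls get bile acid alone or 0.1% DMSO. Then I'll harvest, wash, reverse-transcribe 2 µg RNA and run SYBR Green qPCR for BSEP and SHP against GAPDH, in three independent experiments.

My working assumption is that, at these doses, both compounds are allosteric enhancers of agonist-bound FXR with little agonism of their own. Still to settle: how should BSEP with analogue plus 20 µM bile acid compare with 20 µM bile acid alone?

If this experiment misled you despite clean controls, the likeliest hidden step would lie between adding bile acid and its reaching FXR. An analogue that slowed bile acid efflux could do little alone yet raise BSEP in combination, mimicking allostery. However, it would have to increase intracellular chenodeoxycholic acid substantially at only 0.3 µM. The unconjugated acid crosses membranes fairly readily, the medium is a large reservoir, and HepG2 cells have little BSEP transport activity, so I think this is unlikely.

A false negative could arise if bile acid alone already saturated the response. But 20 µM is normally submaximal in cells, BSEP is strongly inducible from its low baseline, and your 50 µM arm will show how much headroom remains.

On your assumption, BSEP should therefore be clearly higher with analogue plus 20 µM bile acid than with 20 µM alone, while analogue alone stays near DMSO. The combination may approach or exceed the response to 50 µM alone, although the assumption does not fix its size. SHP should move the same way, probably by less. The plan is sound for testing that potentiation, which would be consistent with allostery without itself establishing the binding site.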